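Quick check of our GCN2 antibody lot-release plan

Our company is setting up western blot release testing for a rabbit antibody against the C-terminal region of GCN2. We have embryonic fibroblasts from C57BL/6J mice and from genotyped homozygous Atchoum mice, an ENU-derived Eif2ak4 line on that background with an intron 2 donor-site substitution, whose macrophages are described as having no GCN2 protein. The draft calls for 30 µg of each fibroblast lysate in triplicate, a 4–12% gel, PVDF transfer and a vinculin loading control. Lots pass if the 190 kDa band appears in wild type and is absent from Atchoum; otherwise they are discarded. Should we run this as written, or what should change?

The release rule discards a lot whenever the Atchoum lane shows a band near 190 kDa, so it is valid only if those fibroblasts make nothing of that size bearing the C-terminal epitope. The blot conditions raise little concern. A 30 µg load, a 4–12% gel and PVDF suit a protein this large, the wild-type band demonstrates transfer, and vinculin runs well clear of it. The shared background makes strain differences unlikely to matter.

The allele needs closer examination. A donor-site substitution in intron 2 leaves all the downstream coding sequence intact. Some transcripts may splice normally, while exon skipping, a cryptic donor or a downstream start codon may yield protein lacking only part of the N-terminus. Such a product would retain the epitope, and a loss of 5 to 15 kDa would be hard to resolve reliably near the top of this gel.

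The macrophage description does not exclude this. Failure to detect protein depends on the antibody's epitope and sensitivity, and splicing and protein stability can differ in fibroblasts. Genotyping confirms only the substitution. Even absent signalling would not settle the matter, since GCN2 needs its N-terminal region for activation through GCN1 and could be present but inactive.

If residual protein exists, a specific antibody would correctly detect it and fail, with the most sensitive lots at greatest risk. Triplicates would merely repeat that error. Removing the sequence that encodes the epitope eliminates the ambiguity.

Change the negative control before using this test for release. Replace Atchoum with C57BL/6J fibroblasts carrying a sequence-confirmed, biallelic Eif2ak4 deletion that removes the whole immunogen-coding region, and keep the rest of the protocol. Near-full-length GCN2 in Atchoum fibroblasts is unproven, but the risk is substantial enough that they should not decide which lots are discarded.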